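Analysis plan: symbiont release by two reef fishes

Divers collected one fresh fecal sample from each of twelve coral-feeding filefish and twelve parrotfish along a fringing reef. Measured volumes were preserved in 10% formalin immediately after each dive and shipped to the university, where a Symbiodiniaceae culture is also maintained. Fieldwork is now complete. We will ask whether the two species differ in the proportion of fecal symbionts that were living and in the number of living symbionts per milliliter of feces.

Primary outcome. We will determine status at fixation by staining the preserved samples with trypan blue. Symbiodiniaceae fixed alive in 10% formalin are reported to remain golden-brown, while cells that were already dead turn blue, so fresh collections should be unnecessary. Morphology will serve to identify cells. Using it to judge viability would probably bias estimates upward by including intact dead cells.

Validation. Because this staining behavior has had little testing, we will first fix healthy culture, heat-killed culture and known mixtures of the two. These will be stored for as long as the feces where feasible and processed identically. Healthy cells must stay brown, killed cells must turn blue, and mixtures must reflect their composition. Any adjustments to homogenization or staining will be settled at this stage. Only if the controls cannot be separated will we report intactness, labeled as such.

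Processing. Samples will be homogenized for about five seconds under fume extraction and passed through 120 µm and then 20 µm nylon mesh. Three parts filtrate will receive two parts 0.4% trypan blue, for a final 0.16%, and will stand for a timed five minutes.

Counting. We will make eight hemocytometer counts per sample in brightfield with a 20× objective. Eligible cells will be round and about 6–12 µm across, with visible organelles and a prominent pyrenoid or accumulation body. Identity will be confirmed at higher magnification, and each cell will be tallied by color.

Calculation. The live fraction will be brown/(brown + blue). Live density will be the brown cell concentration in the chamber, multiplied by 5/3 for the stain and by the recorded fixative dilution. Species will be compared with individual fish as replicates. Samples lacking detectable symbionts will enter density means as zeros and will have no live fraction.

Interpretation. We will not infer survival through the gut, because fully digested cells are invisible. Nor will we infer capacity for growth, which would require culturing unfixed feces.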